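A fault can go unseen whenever a task has a second solution. I've been reading about neurologically impaired mice that stay on an inverted cage top as long as controls, probably by improvising with tails and hind feet. On a narrow rod, they fall early. The choice of task decides whether the stopwatch notices anything.

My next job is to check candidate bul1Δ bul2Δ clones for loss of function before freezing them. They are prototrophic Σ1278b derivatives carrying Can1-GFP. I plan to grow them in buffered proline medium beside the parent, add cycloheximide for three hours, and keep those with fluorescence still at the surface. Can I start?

Internalisation is my stopwatch reading, and the medium sets the task. If Can1 can get inside by other means, true mutants will resemble the parent. On proline it can, since cycloheximide there needs neither Bul1/2 nor Art1. I can't say what substitutes for them, as the mechanism is unknown, but I would be throwing away correct clones.

I'll switch to 10 mM ammonium sulfate as sole nitrogen source, where the response does require Bul1/2. Arginine, lysine and histidine stay out, because substrates may let Art1 do the work. After three hours in 50 µg/mL cycloheximide, the parent should have internalised Can1 and true mutants should keep their bright outlines. Staying on proline would mean stimulating with ammonium instead, and deleting YPT6 first.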